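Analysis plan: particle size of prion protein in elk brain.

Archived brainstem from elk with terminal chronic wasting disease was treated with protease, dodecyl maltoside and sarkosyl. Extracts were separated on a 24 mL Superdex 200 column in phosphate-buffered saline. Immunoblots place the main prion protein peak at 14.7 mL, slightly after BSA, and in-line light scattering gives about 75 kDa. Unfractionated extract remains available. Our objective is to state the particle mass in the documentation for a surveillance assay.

Detergent-treated prions can elute near BSA while being far larger, apparently because they adsorb to the matrix until the sample's trailing micelles release them. Those micelles, about 70 kDa, can also dominate scattering. We will therefore assign size by sedimentation. The adsorption evidence comes from hamsters and mice, and results across labs are mixed, so elk material needs its own test.

**Primary analysis.** We will run the load and peak fraction on sucrose velocity gradients beside monomer and size standards, including one gradient containing detergent. Sample density will match the gradient top to prevent concentration and reaggregation at an interface. True small oligomers should remain near the top.

**Supporting analyses.**

1. We will assay fractions from before the void until well past the micelles, labeling them only by volume.
2. We will inject detergent alone at the sample's concentration. Any scattering peak it reproduces will not be assigned to protein. Micelle concentration will be estimated as (total detergent − critical micelle concentration) / aggregation number.
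3. We will repeat the chromatography with both detergents in the buffer. Movement to roughly 9–13 mL would suggest adsorption and need not mean reassembly.
4. We will assay fractions before and after 300 kDa ultrafiltration. Losses are only supportive, since membranes also bind protein.
5. We will spin samples and standards without a gradient at several forces for a fixed time, finding the force that gives each a top-to-bottom supernatant concentration ratio of 0.5. Extrapolating the standards' fit of log mass against log force gives an approximate mass, probably biased low by elongation and lipid.

**Reporting.** If methods conflict, we will report the sedimentation bound with source, disease stage and standards. Protease-resistant particles from late-disease brain are mostly hundreds of kilodaltons to megadaltons, depending on the lab, although small oligomers can predominate early in infection or after in vitro amplification. Until checked, our entry will read "size undetermined, probably large multimers".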